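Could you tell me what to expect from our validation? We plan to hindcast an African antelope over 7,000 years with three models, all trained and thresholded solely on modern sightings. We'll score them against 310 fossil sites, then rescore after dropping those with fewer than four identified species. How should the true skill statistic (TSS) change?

Circularity is the usual concern, but your training data contain no fossils. I'd look instead at the exclusion, because throwing out unwanted material can also throw out a particular part of the signal. Sterile filtration of enzyme-killed bacteria, for instance, can erase their effect on immune cells, possibly by catching active aggregates.

Your excluded sites may be concentrated where the models predict no antelope. You would lose correct absences along with missed presences, and could misread the outcome as model failure.

Provisionally, since the evidence is from one species, expect TSS, specificity and AUC to drop, and sensitivity and precision to climb. If rich absences are predicted suitable more often than poor ones, specificity must drop. Start from all sites, raise the minimum singly to about five, record counts and prevalence, and ask whether the three models stay in order.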